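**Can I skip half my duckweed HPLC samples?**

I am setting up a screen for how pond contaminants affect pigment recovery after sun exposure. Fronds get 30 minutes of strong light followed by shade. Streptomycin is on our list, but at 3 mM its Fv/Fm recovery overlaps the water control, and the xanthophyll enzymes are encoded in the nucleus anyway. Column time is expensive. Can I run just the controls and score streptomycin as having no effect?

**Best answer**

You need both sets. Leaves given streptomycin can hang on to zeaxanthin while their Fv/Fm looks just like the control's, so your shortcut could produce a false negative. A nuclear gene only tells you that the epoxidase is made outside the chloroplast. Its activity can still drop, possibly in response to stalled photosystem II repair.

That mechanism is unconfirmed and the effect has little independent support, so test it in duckweed like this.

1. Dark-adapt the fronds, then infiltrate for an hour with either water or 3 mM streptomycin.
2. Apply 1,000 µmol photons m⁻² s⁻¹ for 30 minutes at 20°C. Set your shade to 10–20 µmol photons m⁻² s⁻¹, as darkness would itself limit the epoxidase.
3. Collect fronds before and immediately after exposure, then at intervals up to four hours. Darken them for five minutes, read Fv/Fm and freeze those same fronds.
4. Quantify zeaxanthin, antheraxanthin and violaxanthin, and compute DEPS = 100 × (Z + 0.5A)/(V + A + Z). This is the deciding comparison. If both groups peak together but treated fronds come down later, score that as reduced epoxidation whatever Fv/Fm says. Plan replication from pilot variance for a gap of around ten points.
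5. Before accepting a negative, make sure the drug got in. After eight hours at 2,000 µmol photons m⁻² s⁻¹ and 4°C, it should stop Fv/Fm recovering over the next 16 hours. Partial recovery may mean incomplete uptake.

If you also want a mechanism, follow epoxidation in thylakoids from preilluminated fronds with and without added drug. Unchanged activity supports an indirect effect. Don't claim enzyme breakdown without immunoblots of the epoxidase and D1, since that is established only for severe, cold stress. Use total extracts, because much of the epoxidase can be stromal, and use PsbS and the large Rubisco subunit as references.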